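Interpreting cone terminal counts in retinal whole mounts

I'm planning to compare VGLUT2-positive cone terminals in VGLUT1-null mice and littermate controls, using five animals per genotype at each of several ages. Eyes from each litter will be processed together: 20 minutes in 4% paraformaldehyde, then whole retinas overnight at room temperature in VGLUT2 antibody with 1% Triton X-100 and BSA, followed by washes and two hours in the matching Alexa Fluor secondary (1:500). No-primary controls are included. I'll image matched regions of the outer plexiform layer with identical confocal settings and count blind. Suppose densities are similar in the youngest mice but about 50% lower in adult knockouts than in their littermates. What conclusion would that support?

Let's first ask whether the antibody could miss half the terminals in adult knockouts, since no-primary controls cannot reveal failed labelling. The retina is roughly 200 µm thick, so the outer plexiform layer lies around 100 µm from a surface. If we take a rough effective diffusion coefficient of 1 to 10 µm² per second in lightly fixed, detergent-treated tissue, that journey takes from about ten minutes to a few hours. The overnight primary has ample time. The two-hour secondary has less margin, especially as binding slows its advance, but adult littermates face the same limit.

Could antibody run out? A 1:500 secondary is typically a few micrograms per millilitre, giving us roughly a trillion molecules or more per well. Even 200,000 cone terminals with 100,000 sites each would use only a few percent of that. Ganglion cells add some VGLUT2, but we would need a very large extra sink or barrier specific to adult knockouts. With littermates processed together, we have no good reason to expect one. Poor labelling should also dim the remaining terminals and leave patchy or depth-dependent staining, which we can look for in the same stacks.

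We should also set growth against density. Retinal expansion spreads terminals out with age, but halving density relative to littermates would require twice the retinal area. That is implausible, and matching regions takes care of the normal gradients across the retina.

We would conclude that VGLUT1 loss leads to an age-dependent deficit of VGLUT2-positive cone terminals, with an initially normal population reaching about half the control density in adults. The intermediate ages will show whether knockouts lose labelled terminals or fail to gain them. These counts alone do not establish cone death, so we would add cone arrestin or peanut agglutinin to distinguish missing terminals from surviving ones with less VGLUT2.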